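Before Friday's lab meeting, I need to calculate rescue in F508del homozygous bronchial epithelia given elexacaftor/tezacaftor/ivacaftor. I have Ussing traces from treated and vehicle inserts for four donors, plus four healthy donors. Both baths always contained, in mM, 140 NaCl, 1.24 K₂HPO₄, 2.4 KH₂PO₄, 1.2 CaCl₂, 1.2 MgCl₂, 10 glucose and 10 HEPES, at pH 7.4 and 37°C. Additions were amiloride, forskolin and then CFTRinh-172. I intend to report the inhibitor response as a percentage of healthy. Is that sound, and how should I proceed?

Your plan is sound. That percentage can understate rescue when corrected F508del cells are recorded without phosphate, or without the apical sodium that phosphate needs to enhance their current. Your baths held about 3.6 mM phosphate and ample sodium on both sides, so go ahead with the standard analysis.

1. Review every trace against your usual criteria for resistance, baseline stability and a settled response to each addition. Use the same criteria for all groups, and note the reason for any exclusion.

2. Average the current over a steady window immediately before CFTRinh-172 and over another once inhibition has leveled off. The difference, divided by insert area, is I in µA/cm². This is the right readout because triple-treated cells have substantial CFTR activity before stimulation, which the forskolin step alone would miss.

3. Average the replicate inserts for each donor and condition. Inserts from one person are technical replicates, so your sample size is four donors per group.

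4. Take the mean of the four healthy donor values as I(healthy). For each CF donor, calculate 100 × I(treated)/I(healthy) and 100 × I(vehicle)/I(healthy). The difference between them is the gain from treatment in percentage points.

5. Plot each donor's vehicle and treated values joined by a line, and give the mean paired gain with its confidence interval. Show the absolute currents as well, including those of the healthy donors, so that your audience can see how much the reference varies.

6. State the drug concentrations, treatment duration, bath composition and temperature with the figure.

You can present the result on Friday as the CFTR function restored in these cultures under your recording conditions. The existing traces are sufficient for that, and the values need no adjustment.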